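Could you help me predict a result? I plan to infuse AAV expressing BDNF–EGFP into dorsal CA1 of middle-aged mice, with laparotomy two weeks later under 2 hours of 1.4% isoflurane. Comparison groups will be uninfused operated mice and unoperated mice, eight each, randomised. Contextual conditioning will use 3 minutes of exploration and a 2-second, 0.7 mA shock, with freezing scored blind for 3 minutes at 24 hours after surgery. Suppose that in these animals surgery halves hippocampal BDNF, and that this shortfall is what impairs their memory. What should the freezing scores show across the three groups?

Let's follow the BDNF from vector to behaviour. The AAV enters dorsal CA1 neurons, and two weeks is generally enough for useful expression, even if it has not peaked. Assuming the usual constitutive promoter, production should largely escape whatever suppresses the endogenous gene after surgery. The protein must then be cleaved, secreted and reach TrkB. Some will stay inside cells or remain as proBDNF, but BDNF with a C-terminal EGFP tag can be processed and released in active form, and we only need to replace a missing half.

Where does it fail to reach? Most will act near the transduced cells, leaving the dentate gyrus and ventral hippocampus largely short. That could make the rescue incomplete, but dorsal CA1 is central to contextual memory, so restoring it should make a substantial difference.

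Could the infusion itself change BDNF? A needle track and viral capsids can provoke local inflammation and a brief change in expression. To mimic or cancel the rescue, that change would need to rival the surgical loss and persist for two weeks. This is unlikely at ordinary titres, and it should be small beside transgene output. An EGFP-only vector group would strengthen the attribution to BDNF, but its absence doesn't alter our prediction.

Finally, we turn memory into freezing. Three minutes of exploration and a 0.7 mA shock should give clear conditioning without a ceiling. Isoflurane will have cleared by 24 hours, and any immobility from soreness should be similar in both operated groups.

We therefore expect high freezing in unoperated mice, clearly lower freezing in uninfused operated mice, and recovery towards the unoperated level in operated mice given BDNF–EGFP. As a rough illustration, that might be 50%, 30% and 45% respectively, with the ordering more dependable than the numbers.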